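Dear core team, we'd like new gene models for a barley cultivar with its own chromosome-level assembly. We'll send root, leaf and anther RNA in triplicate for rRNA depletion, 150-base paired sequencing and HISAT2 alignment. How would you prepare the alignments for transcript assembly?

Your reference is crowded with similar copies lying close together. In that setting, a search that permits gaps can hide a mismatch by leaping to the next copy, leaving a gap that was never in the molecule.

HISAT2 may thus turn unspliced barley retrotransposon reads into introns, giving you false gene models. In human brain, depletion raises the affected share of spliced alignments five- to eightfold over poly(A) selection. Gains from filtering tend to be smaller in plants, and yours will depend on how much repeat RNA each tissue makes.

Such introns can pass motif, overhang and replicate checks, so we would run EASTR on each sample first. It tests whether the two flanks of a junction are alike and how often they occur in your genome. We'd remove the flagged alignments, screen any guide annotation, and assemble both ways to measure the effect. Please inspect any models lost from tandem gene families, where real introns could be caught.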